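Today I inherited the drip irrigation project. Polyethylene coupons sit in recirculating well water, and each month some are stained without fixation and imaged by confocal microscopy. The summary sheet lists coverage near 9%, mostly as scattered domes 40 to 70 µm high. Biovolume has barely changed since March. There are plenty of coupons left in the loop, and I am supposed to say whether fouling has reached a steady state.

The material is concentrated in domes, so low coverage gives me no reassurance. Domes can stain as shells, probably through poor dye penetration, hiding a severalfold rise in cells. I will look for dark centres in XZ and YZ sections through each month's biggest domes. I will also halve upcoming coupons, imaging one piece and dispersing the other's biofilm to count cells per square centimetre. If counts climb while the domes look hollow, I will follow the counts and treat biovolume as a minimum. Until then, steady state remains unproven.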